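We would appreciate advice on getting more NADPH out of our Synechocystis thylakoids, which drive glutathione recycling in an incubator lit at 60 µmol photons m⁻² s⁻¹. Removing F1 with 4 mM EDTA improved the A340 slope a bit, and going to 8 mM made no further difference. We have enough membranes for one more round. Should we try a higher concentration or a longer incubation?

Pushing the treatment harder is the usual response, but EDTA strips phycobilisome antennae as well as F1, so in your lighting it sacrifices absorption for uncoupling. Spend this round on replacing them. Purify phycobilisomes beforehand, treat membranes with 10 mM EDTA, and exchange into 10 mM MgCl₂. Rebind increasing amounts of antenna to these and to an unstripped portion until the slopes stop improving. Aim to match that reconstituted, unstripped portion with 2 mM ADP and 5 µM FCCP. Output should roughly double, whereas EDTA alone buys only about a third more.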